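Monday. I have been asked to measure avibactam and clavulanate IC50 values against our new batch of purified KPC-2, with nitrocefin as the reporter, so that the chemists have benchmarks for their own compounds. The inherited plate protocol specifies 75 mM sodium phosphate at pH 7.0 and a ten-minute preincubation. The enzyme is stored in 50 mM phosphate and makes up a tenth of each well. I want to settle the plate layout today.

That 75 mM phosphate is about ten times its Ki for KPC-2, which is near 7 mM. Phosphate competes for the active site, so I should expect both IC50 values and the reporter's Km to be severalfold too high, however tidy the curves look.

I will use 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. I won't strengthen the HEPES, since that raises Km too. The enzyme addition alone would still bring in 5 mM phosphate, so I must exchange its storage buffer to get below 0.5 mM in the well.

Before any inhibitor plates, I will run replicate nitrocefin curves in 10, 30 and 100 mM buffer, holding pH fixed and matching ionic strength with NaCl. A global fit to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] as buffer concentration, will estimate the buffer's Ki, and I will F-test it against mixed inhibition. If Km climbs while kcat holds, the buffer is competing, and I need to work well below that Ki.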